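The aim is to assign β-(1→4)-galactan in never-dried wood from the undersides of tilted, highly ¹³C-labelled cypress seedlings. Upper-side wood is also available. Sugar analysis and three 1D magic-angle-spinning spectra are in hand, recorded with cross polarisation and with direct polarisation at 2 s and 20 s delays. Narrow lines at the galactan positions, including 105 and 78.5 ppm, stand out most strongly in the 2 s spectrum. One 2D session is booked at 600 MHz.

Direct-polarisation INADEQUATE, the routine choice, resolves galactan poorly when it is immobile and disordered, as in severe pine compression wood. Such samples need short-mixing cross-polarisation spin diffusion and opposite-wood subtraction. Here, narrow galactan lines favoured at 2 s show that the chains are mobile, so the routine experiment applies.

We will record direct-polarisation INADEQUATE with 2 s recycling and trace bonded carbon pairs from C1 to C6. C4 near 78.5 ppm will identify backbone residues, and C4 near 69.5 ppm will identify terminal ones. No subtraction is planned.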